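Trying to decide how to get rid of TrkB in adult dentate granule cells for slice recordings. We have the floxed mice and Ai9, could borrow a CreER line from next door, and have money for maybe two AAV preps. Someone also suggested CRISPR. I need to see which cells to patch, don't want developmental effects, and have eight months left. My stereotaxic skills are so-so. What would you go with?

I'd inject AAV-Cre into the dentate of adult floxed mice. It avoids developmental effects and leaves time for recording, whereas bringing in CreER would take two generations and perhaps five months. CRISPR adds guide validation and mosaic editing when you already have a floxed allele.

Unless your floxed mice already carry Ai9, skip that cross and spend the two preps on AAV-CaMKII-Cre-GFP and a matching GFP control, in serotype 5, 8 or 9. Stock aliquots are usually cheaper than custom preps. If Ai9 is already in, use tdTomato to choose cells near the injection center, since a little Cre can turn on the reporter without deleting both TrkB copies.

At eight weeks or older, inject about 300 nl at 100 nl/min, roughly 2.0 mm posterior, 1.3 mm lateral and 2.0 mm deep from bregma, and wait ten minutes before withdrawing. The dentate is a forgiving target, and a few practice dye injections should get you there. Pilot 1e11 and 1e12 vg/ml, since excess Cre is toxic and AAV can kill newborn granule cells.

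Record after three to four weeks, choosing mature cells in the outer granule layer. Put control virus in the opposite hemisphere, check Cre alone in a few wild types, and confirm deletion in labeled cells with an RNA probe against the floxed exon.

CreER is better only if you need deletion throughout the dentate and the neighbors already have it on your floxed background, with expression in mature granule cells. It would need the same deletion check.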